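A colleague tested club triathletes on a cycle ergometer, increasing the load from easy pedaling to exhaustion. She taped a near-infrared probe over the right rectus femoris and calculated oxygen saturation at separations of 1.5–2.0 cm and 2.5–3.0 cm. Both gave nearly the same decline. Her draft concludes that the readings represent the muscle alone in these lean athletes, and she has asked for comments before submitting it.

The agreement shows only that choosing between these separations made little difference. Multi-distance calculations largely cancel thin absorbers such as skin pigment. A few millimeters of fat, however, are sampled by both pairs, and because fat desaturates less than muscle, both declines can be blunted alike. Triathletes have enough fat for this to matter.

The main revision is to measure adipose thickness at the probe site in every athlete. For each pair, take the fall from easy pedaling to exhaustion, plot it against thickness, and fit fall = a + b × thickness. Report b with its confidence interval. A negative slope supports dilution, provided sex or fitness does not explain it. A flat slope settles little if the sample is small or the thickness range narrow.

Also compare total hemoglobin, the oxygenated plus deoxygenated forms, using 100 × (HbT_long − HbT_short)/HbT_short. A positive value suggests layering.

If falls shrink with thickness, describe them as probably attenuated and account for thickness when comparing athletes. If thickness cannot be obtained, say that fat's contribution is unknown.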